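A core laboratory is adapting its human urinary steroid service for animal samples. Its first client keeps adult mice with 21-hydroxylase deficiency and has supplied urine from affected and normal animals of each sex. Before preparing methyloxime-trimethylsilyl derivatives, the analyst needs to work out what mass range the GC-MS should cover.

Borrowing the range from human metabolites allows for too few hydroxyls. Adult mouse adrenals lack CYP17A1, so the block raises progesterone, mass 314. Reduction gives tetrahydroprogesterone, 318. Three hydroxylations, tentatively at 6, 11 and 16, give 366, the marker for both sexes. Derivatization adds 29 for its ketone and 72 for each of four hydroxyls, giving 683. Therefore scan beyond 683, and verify this calculated candidate by mutant enrichment, full spectrum and retention index. Tetrahydrocorticosterone cannot substitute, as it is undetectable even in normal males and informs only in females.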